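How normal is a standard strain? The official reference strain of the vaginal bacterium Gardnerella vaginalis releases no detectable formate, although its relatives do, probably because a mutation cuts short the necessary enzyme. Anyone letting it speak for the species misses a product that can feed neighbouring microbes.

The yeast Pichia pastoris X-33 is sold as wild type, yet has a faulty enzyme for making histidine. Without that amino acid it grows slowly, and its top speed is underestimated. Each strain has a private history that shows up in the measurements.

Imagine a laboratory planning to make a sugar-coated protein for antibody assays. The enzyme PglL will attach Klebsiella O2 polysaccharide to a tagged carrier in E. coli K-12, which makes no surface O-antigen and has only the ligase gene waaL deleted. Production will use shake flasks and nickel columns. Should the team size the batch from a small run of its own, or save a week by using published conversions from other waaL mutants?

Borrowing a figure assumes that a strain's label tells you how it will behave, but inherited quirks go unlisted. Here "no O-antigen" reassures just as "reference" and "wild type" do. The batch could fall far short, with the enzyme taking the blame.

Do the small run. Whereas those two microbes lack something, K-12 keeps something: leftover O-antigen genes that can, for unknown reasons, hinder attachment of foreign sugars. Some systems work well regardless, but with PglL and O2, removing them can increase sugar yield about twelvefold. Measure the share of carrier modified on an unsaturated blot. If it is low, try deleting the five genes from wbbH through wbbL, and size the batch from purified conjugate sugar per litre in the final host.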